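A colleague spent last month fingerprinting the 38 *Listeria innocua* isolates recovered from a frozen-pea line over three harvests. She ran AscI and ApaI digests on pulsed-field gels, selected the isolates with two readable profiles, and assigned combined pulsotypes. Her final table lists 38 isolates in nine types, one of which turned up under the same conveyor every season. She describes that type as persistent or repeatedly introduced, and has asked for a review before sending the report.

Some *L. innocua* clones give no usable ApaI pattern, so selecting isolates with two profiles can discard a resident strain completely. The thing to check is whether that selection removed anything. Here, 38 isolates were recovered and 38 appear in the final table, which means both enzymes worked throughout. Her ordinary combined pulsotypes are appropriate, and no further digests are needed. The conveyor type recurs well beyond a six-month threshold, and her wording already allows for reintroduction. The report can go out as written.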